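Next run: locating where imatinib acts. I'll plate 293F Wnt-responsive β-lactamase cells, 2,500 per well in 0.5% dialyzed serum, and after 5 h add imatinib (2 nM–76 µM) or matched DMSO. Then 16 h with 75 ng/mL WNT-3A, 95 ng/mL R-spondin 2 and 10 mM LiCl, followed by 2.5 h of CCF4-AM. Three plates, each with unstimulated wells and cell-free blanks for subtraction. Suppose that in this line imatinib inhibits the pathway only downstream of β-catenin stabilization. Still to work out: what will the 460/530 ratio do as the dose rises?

I'll start with what drives the signal. WNT-3A and R-spondin 2 act at the receptors, while lithium inhibits GSK3, and all three converge on stabilizing β-catenin. That drives transcription of β-lactamase, which cleaves CCF4 and shifts its emission from green to blue. Stimulated DMSO wells should therefore have a high 460/530 ratio. If imatinib acts after stabilization, none of these stimuli can bypass it. It also arrives before induction, so I don't have to wait for a large pool of existing reporter to decay.

Could I be fooled by dying cells? Low serum leaves more imatinib free, and overnight exposure to tens of micromolar could well cause some injury. However, both emissions come from dye retained in intact cells, so losing some cells lowers both channels and largely cancels in the ratio. To produce a false curve, toxicity would have to suppress reporter synthesis in the survivors across the active range, or leave so little signal that blank subtraction becomes unstable. That is plausible at the top dose or two, but much less so at lower concentrations, and it wouldn't remove the inhibition I'm assuming. I can check the raw channels: real inhibition should lower blue while preserving or raising green, whereas cell loss pulls both toward the blanks. I'll leave any such wells out of the fit.

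So I expect the ratio to stay near the stimulated DMSO value at low doses, then fall in a roughly sigmoidal way toward the unstimulated value, despite the lithium. The site of action doesn't tell me the midpoint or whether I'll reach a full plateau by 76 µM. That fall would fit a downstream action, although with ligands and lithium mixed together it wouldn't establish the location by itself. For that, I'd see whether inhibition persists with a GSK3 inhibitor alone.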